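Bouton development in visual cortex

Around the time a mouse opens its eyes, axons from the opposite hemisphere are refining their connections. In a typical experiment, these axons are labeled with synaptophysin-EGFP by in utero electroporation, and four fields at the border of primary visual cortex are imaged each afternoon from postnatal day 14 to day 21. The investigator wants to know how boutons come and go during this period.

At these ages, position is a poor guide to identity. Puncta, including large ones, move, split and merge within minutes. Matching them between afternoons therefore counts relocation as elimination plus formation, even after size filtering. The excess is unmeasured, but is probably greatest in the youngest animals.

Use daily stacks to obtain density, D = count/volume, under fixed detection settings, and report net change as 100 × (D₂ − D₁)/D₁. Reserve individual tracking for movies, with stacks every 30 seconds for up to 30 minutes. These reveal how mobile the puncta are at each age.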